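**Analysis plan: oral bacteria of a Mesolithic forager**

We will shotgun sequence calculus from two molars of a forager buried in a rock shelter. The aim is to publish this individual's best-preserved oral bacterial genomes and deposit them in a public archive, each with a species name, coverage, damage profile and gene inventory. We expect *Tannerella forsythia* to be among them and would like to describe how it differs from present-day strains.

Species names will be settled before inventories are written. Other Tannerella species map to *T. forsythia*, so coverage and damage cannot justify that label. Its widespread relative *Candidatus* Tannerella abscondita lacks prtH and forsylisin in assembled genomes and could be mistaken for a strain without them.

1. We will assemble de novo, cluster the genomes with references from across the genus at 95% average nucleotide identity, and build a phylogeny. Clusters should match clades and be unrelated to completeness or contamination.
2. Because recovering one species does not exclude another, we will map each sample to *T. forsythia* alone, then competitively with *Ca.* T. abscondita and *T. serpentiformis*-group genomes added.
3. If many reads move and non-damage mismatches fall, we will map against every species cluster, including oral metagenome-assembled genomes, and flag mixtures. Some misassignment may survive this step.
4. We will check absent genes against short reads and GC content, allowing for hits from co-occurring species.

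Whether other oral genera share this problem is unclear, so we will screen them too. We will deposit a genome as *T. forsythia* only if its cluster and its reads support that name.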